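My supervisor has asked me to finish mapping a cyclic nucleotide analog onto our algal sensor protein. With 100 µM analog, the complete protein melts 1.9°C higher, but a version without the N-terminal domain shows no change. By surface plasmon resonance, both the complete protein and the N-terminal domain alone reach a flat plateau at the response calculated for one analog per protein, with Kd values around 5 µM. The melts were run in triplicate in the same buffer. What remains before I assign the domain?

Only the routine analysis remains. The deciding detail is your plateau at one molecule per protein, which the isolated domain also reaches with similar affinity.

Deletion mapping goes wrong when a shift this small comes from loose association with a greasy surface, which an ordinary detergent can mimic. With only your melts in hand, I would request an equal concentration of CHAPS on each construct and an independent binding curve. Detergent effects are inconsistent across labs and can run upward or downward, so in that situation you should check them on your own protein. Here you already have saturable, stoichiometric binding to the domain itself.

Average the triplicates, subtract each construct's vehicle melting temperature, and report the differences with their errors. Next to them, plot response against concentration C with the fits to R = Rmax × C/(Kd + C). Mark the expected maximum, which is the immobilized protein response times the analog-to-protein molecular weight ratio. Then write that the analog binds one site in the N-terminal domain.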